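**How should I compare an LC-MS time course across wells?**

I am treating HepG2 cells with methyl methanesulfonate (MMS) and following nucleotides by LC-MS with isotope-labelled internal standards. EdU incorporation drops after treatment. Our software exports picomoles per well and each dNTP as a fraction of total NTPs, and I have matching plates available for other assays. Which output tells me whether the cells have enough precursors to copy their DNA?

**Best answer:** You will probably need a third quantity, picomoles per intact cell.

MMS can raise major NTPs per cell about two- to threefold. If NTPs double, a perfectly stable dNTP appears halved in your ratio column. Picomoles per well also fall when cells die or detach. Internal standards correct neither effect.

Here is how I would proceed.

1. Write down the expected balance. MMS damages the template and slows incorporation. Provided ribonucleotide reductase keeps working, some dNTPs should accumulate, with dCTP and dGTP being early candidates.
2. Cover several doses and times with matched controls. Include the gentlest exposure that reduces EdU incorporation.
3. Use the matching plates to measure intact cell counts, viability and DNA content at every harvest.
4. Extract equal cell numbers rapidly in the cold, using a procedure validated for your LC-MS. Measure the four dNTPs and four NTPs in each extract.
5. Add up the NTPs and divide by intact cells. If treatment moves this value up or down, abandon the ratio column and compare each dNTP per intact cell.
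6. Only if that value is stable, use R = (treated dNTP/summed NTPs) ÷ (control dNTP/summed NTPs). Keep absolute amounts in your report either way.
7. Look for enrichment in early S phase, because a different mix of cell cycle stages changes the average pool.
8. Judge all four dNTPs as a set. Stable or rising pools argue against general starvation, and several substantial losses point toward limited supply. One small decrease cannot establish reductase inhibition, though it might influence fork speed.

Published findings are mixed, and accumulation may not occur in every system. Repeat your early, low-dose points to see which pools, if any, reliably rise in your cells.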